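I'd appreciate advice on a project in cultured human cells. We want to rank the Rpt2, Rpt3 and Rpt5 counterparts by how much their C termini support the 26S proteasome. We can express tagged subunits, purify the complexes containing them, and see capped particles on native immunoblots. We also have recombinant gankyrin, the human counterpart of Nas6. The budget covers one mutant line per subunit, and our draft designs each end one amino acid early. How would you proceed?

The capped bands on your blots form when regulatory particles dock on cores, helped by three-residue HbYX motifs that enter pockets in the core's outer ring. A mutant's band pattern therefore depends on both how much its tail matters and how thoroughly you disabled it.

Your draft confounds the two. In budding yeast, a one-residue truncation exposes Rpt3 and Rpt5 to dissociation by Nas6 but makes the Rpt2 tail look dispensable. Its smaller contribution emerges once the complete motif is gone. This is not established for human proteasomes, so treat the following as a design to validate.

1. Redesign all three constructs to end three residues early. This change matters most, because a negative from a partial motif would be unrankable.
2. Make matching full-length tagged controls, and confirm expression and incorporation.
3. Purify through the tag in 1 mM ATP and 5 mM magnesium chloride, without ATPγS. Check how much 26S you recover. Yeast with full motif deletions retain enough to assay, but human subunits may differ. If one scarcely enters 26S, report that separately, since it could reflect assembly or stability.
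4. Titrate gankyrin against the controls to find doses they withstand. Then challenge the mutants, starting from the yeast series of 0, 0.1 and 1 µM. Weak interfaces may go unnoticed without this step.
5. Probe native blots for both subcomplexes. Within each preparation, measure how much doubly capped material disappears and whether free regulatory particle increases. Peptidase staining cannot replace this, because tails also influence the core's gate.
6. Test whether ATPγS pretreatment prevents the shift, as it should if the yeast behavior carries over. Rpt3 and Rpt5 are your likeliest positives.

Present the outcome as an order of sensitivity, without converting it into binding constants. If no mutant responds, question whether gankyrin works as a probe before concluding that the tails are unimportant.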